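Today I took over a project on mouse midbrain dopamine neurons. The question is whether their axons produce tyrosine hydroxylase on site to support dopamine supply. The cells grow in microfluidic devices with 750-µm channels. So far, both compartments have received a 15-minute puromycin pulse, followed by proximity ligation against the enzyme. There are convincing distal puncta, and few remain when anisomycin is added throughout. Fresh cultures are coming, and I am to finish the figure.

What I can say so far is that newly made enzyme appears in axons. Its origin is open, because puromycin applied just to cell bodies can produce axonal signal over this distance and time. The journey requires only 0.83 µm/s, within reach of fast transport, and a small share of somatic output could be enough. Puromycin itself might also spread. Anisomycin everywhere shuts off all sources and cannot distinguish them.

The essential change is to label one side at a time. I will always keep the treated side at lower volume so that flow opposes leakage, use the same pulse length, and fix straight away.

1. I will put puromycin on the axons alone and call their puncta density A.
2. I will photograph the cell bodies in those same devices. Unless they are virtually free of signal, isolation has failed.
3. In sister devices I will label just the somatic side and image both compartments. Somatic puncta show that the pulse worked, and axonal density S measures crossover.
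4. I will pretreat another set of axons with anisomycin before axonal puromycin to get background B.
5. I will give axons alone siRNA against tyrosine hydroxylase for about 24 hours before labelling. Specific signal should decrease.
6. I will count puncta per tubulin-positive axonal area at matched distances from the channels, repeating across independent cultures.

If A exceeds B while cell bodies stay blank, I have support for local synthesis, and stronger support if A also exceeds S. I will report (S − B)/(A − B) as a rough guide to crossover and try a shorter pulse if it is large. Subtracting S from A would be wrong, since no cell bodies were labelled in A.

The evidence for crossover is slim and its mechanism unsettled. A largely soluble enzyme like mine may show less than a membrane protein, so my own S will have to tell me. The legend should also avoid calling puncta translation sites, because labelled chains move away from ribosomes.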